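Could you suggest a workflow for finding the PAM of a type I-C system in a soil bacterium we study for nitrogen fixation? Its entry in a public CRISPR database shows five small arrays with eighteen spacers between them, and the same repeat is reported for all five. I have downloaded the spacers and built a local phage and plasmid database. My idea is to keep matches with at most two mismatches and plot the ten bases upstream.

Start by stacking your eighteen spacers against each other, first by their 5′ ends and then by their 3′ ends. Drop duplicates, orient them using a characterized related repeat, and score the commonest base's frequency at each position. Several almost invariant terminal positions probably belong to the repeat. Move that block back, up to where conservation collapses, and check that the internal repeats agree. Do not trim a single conserved base.

Small arrays can be annotated with a truncated repeat, and all five can share the error. Six stray bases would add four or five mismatches, well beyond your cutoff. At the 5′ end, they would also place the PAM within the apparent match, outside any upstream window.

Then check between neighboring arrays for missed repeats and spacers, and run your search with CRISPR arrays excluded. Filter on full-length alignments, remove redundant hits, and plot both ten-base flanks from the spacer-matching strand. Look for a motif immediately 5′ of the targets of several independent spacers, and test it by interference.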